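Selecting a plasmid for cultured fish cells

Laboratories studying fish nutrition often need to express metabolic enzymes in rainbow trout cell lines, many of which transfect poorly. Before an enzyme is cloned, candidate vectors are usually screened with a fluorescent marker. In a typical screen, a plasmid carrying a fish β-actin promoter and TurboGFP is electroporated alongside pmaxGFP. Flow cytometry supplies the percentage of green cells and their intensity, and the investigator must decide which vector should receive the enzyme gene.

Candidates must carry an identical marker before their percentages can be ranked. A cytometer recognizes an expressing cell only when it outshines the cellular background, so a marker that yields less light also yields fewer positives. This holds even among closely related GFPs. Substituting TurboGFP for the aggregating protein of pmaxGFP can reduce both measures with no change in the vector. An unmatched screen may thus select the commercial plasmid for an advantage that vanishes once the enzyme replaces its GFP.

Begin by constructing a bridging plasmid, in which the candidate's marker and translation start context replace those of the control. The marker must also occupy the same position in each transcript, because bicistronic messages express less, particularly downstream of an IRES.

Next, electroporate the trout cells with equimolar quantities of the candidate (A), the bridging plasmid (B) and the unmodified control (C). Include a nonfluorescent plasmid to establish the gate. An easily transfected line is a poor substitute, as its strong signals can conceal differences. Repeat the complete set on separate days to allow for variation in passage, density and reagents.

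For each day, split both the percentage and the intensity ratios according to

A/C = (A/B) × (B/C).

The choice of vector rests on A/B, while B/C shows the contribution of the marker. Where A and B agree and C exceeds them, the marker insert accounts for the control's lead. Where B exceeds A, the promoter and intron are the first elements to test.

Finally, examine the fluorescence distributions. A positive population continuous with the negative peak signals that the count is sensitive to brightness. Conclusions about DNA entry require their own assay, for instance plasmid qPCR on isolated nuclei.

Support for the difference between these two GFPs is limited, and the role of aggregation has not been established. Its size in fish cells should be taken from the measured B/C.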